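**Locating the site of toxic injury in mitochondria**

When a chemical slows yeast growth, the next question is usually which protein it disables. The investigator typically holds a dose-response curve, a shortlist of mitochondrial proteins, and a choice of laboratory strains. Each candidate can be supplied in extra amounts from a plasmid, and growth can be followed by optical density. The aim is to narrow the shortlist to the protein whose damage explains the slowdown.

The choice of strain can decide the outcome. Selecting the healthiest mitochondria invites false negatives, perhaps because spare capacity makes additional protein unnecessary. Under copper stress, surplus ferredoxin helps BY4741, in which the respiratory regulator Hap1 is defective, but gives no detectable help to Hap1-proficient W303.

1. **Start with BY4741.** Do not weaken its antioxidant defenses. Rescue vanishes without methionine sulfoxide reductases and becomes hypersensitivity without Sod2, probably because extra labile clusters shed iron.
2. **Express the candidates.** Use a high-copy Tet-off vector such as pCM190 and omit doxycycline.
3. **Grow on glucose.** Use supplemented yeast nitrogen base with 2% glucose. Iron-sulfur assembly remains essential there, and respiratory medium could change the limiting target.
4. **Set the dose.** Empty-vector cells should slow markedly but keep dividing. For copper nitrate, begin around 0.6–1.1 mM.
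5. **Record growth.** Dilute exponential cultures to OD600 0.1 and follow them at 30°C, treated and untreated, in at least three independent experiments.
6. **Score the benefit.** Calculate ln(2)/doubling time and subtract the empty-vector rate. Also divide this gain by fold overexpression from qRT-PCR, because one promoter does not express all genes equally.
7. **Revisit hits and important negatives.** Challenge partial loss-of-function alleles with a dose that scarcely affects wild type. This is the preferred test in a robust host. Restore HAP1 to assess background dependence, but retain hits whose rescue disappears.
8. **Demonstrate damage.** Pathway neighbors can also rescue. Preload cells with iron-55, wash, incubate with or without toxicant, and count label in the immunoprecipitated candidate, allowing for protein recovery.
9. **Check function.** Confirm that overexpression restores an essential downstream process, such as Rli1-dependent ribosomal subunit export.

Evidence for the host effect is limited to one protein and one metal, and its mechanism is unproven. With another stressor, first pilot a likely target in two backgrounds. Even the direction may change, as extra ferredoxin worsens superoxide stress.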